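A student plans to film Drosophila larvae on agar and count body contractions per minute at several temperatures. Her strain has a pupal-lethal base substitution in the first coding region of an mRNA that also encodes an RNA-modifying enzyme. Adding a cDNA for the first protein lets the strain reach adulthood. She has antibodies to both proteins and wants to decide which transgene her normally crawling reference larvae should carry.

Set wild-type enzyme abundance to 1. Output depends on the amount of message and how efficiently it is translated, so the mutant chromosomes supply roughly m × e, with both factors relative to wild type. Because the substitution lies on the enzyme's own message, either factor can fall although its reading frame is untouched.

A transgene adds t, giving P = m × e + t. Her cDNA has t = 0, so any shortage remains. That shortage can be substantial, as moi^1 leaves about half the normal dTgs1. Such larvae may survive yet crawl slowly, setting the reference too low. She should therefore supply both coding regions intact, naturally arranged, under a promoter known to rescue.

To estimate P, she should run replicated larval blots of wild type, mutants and both rescues, calculating (enzyme / loading control) divided by the wild-type ratio. This matters because evidence from one allele cannot predict hers. She should then compare contractions with background-matched wild type, and check dosage using zero, one and two copies in wild type with insertion-site controls.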